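When you co-electroporate plasmids into embryonic mouse brain, it is unsafe to assume that a shared promoter means expression in the same cells. In cortex, the larger plasmid labels later-born, superficial neurons, while the smaller labels both those and deeper ones, even in an equimolar mix. Expect cells expressing only the smaller plasmid to average about 30–40 μm deeper than those expressing both, with heavy overlap. In cerebellum, a small switchable reporter paired with a larger Cre plasmid leaves unswitched Purkinje cells concentrated in the posterior vermis, while switched cells dominate anteriorly.

For co-expression, match plasmid sizes, which largely prevents this segregation. For staggered labeling, use equimolar reporters of different sizes, at about 2 μg/μL each and at most 4 μg/μL total. Large reporters are often too dim for light sheet imaging. For distinct colors, pair a 6.7 kbp switchable reporter at 2 μg/μL with an 8.4 kbp Cre plasmid, starting at 15–25 ng/μL. Titrate each Cre stock, because excess Cre causes loss of the unswitched color.

As a workable protocol, keep plasmids on ice and check them uncut on a gel. Inject the lateral ventricle at E14.5 for cortex or the fourth ventricle at E11.5 for cerebellum. Place two negative electrodes laterally and the positive over the target. Give six 50 ms pulses, 1 s apart, at 35 V for cortex or 24 V for cerebellum. Compare populations within each brain at P7 or P14, respectively.

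One possible explanation is that tissue acts like a gel, letting smaller or supercoiled DNA travel farther into the progenitor zone. Alternatively, large plasmids may enter cells or express less efficiently, dropping below detection first in cells that receive little DNA. Matching and mismatching sizes work under either explanation.

If your system differs, put your equimolar pair in one hemisphere and a size-matched pair in the other, then compare the fraction of labeled cells expressing both reporters. If your pair co-labels less, match sizes.

The effect is established for CAG plasmids delivered with three electrodes to CD1 mice, in cortical layer II/III and Purkinje cells. Separation also depends on DNA concentration and field strength. The minimum size gap and the effect of supercoiling in vivo are untested, as are other promoters, species, cortical ages and two-electrode setups, so treat size as a possible confound there too.

By default, match plasmid sizes, and reserve mismatches for deliberately staggered labeling.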